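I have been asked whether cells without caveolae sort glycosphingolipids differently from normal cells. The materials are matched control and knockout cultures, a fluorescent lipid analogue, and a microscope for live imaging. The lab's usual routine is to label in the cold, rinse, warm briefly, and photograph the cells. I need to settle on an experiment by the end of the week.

The routine could give me a false negative, because a slow, minor pathway barely shapes early uptake. I need to challenge the cells with continuous excess: 5 µM albumin-complexed BODIPY-lactosylceramide for 3 hours at 37 °C, then 1 hour in probe-free medium. I will look for a shift from a perinuclear pool to LysoTracker-positive puncta in knockouts, with 15-minute uptake as a control that should look the same in both. Reports conflict, so I will test any difference across clones and by restoring caveolin 1.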